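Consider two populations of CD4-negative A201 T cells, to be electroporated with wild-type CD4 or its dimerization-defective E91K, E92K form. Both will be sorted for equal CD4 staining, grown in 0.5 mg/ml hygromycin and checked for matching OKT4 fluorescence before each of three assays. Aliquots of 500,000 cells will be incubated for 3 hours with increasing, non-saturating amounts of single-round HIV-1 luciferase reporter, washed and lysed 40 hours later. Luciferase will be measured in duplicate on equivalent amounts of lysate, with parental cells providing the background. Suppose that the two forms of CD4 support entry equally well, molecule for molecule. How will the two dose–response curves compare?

Let's follow the cells through and ask whether anything treats the two populations differently. We start with the antibody, because equal fluorescence has to mean equal receptor numbers. If the two charge reversals weakened OKT4 binding, we would match the pools by giving the mutant extra CD4, and it would look like the better receptor. But residues 91 and 92 lie in the outermost domain, D1, whereas OKT4 recognises the membrane-proximal part, around D3. A substantial staining bias is unlikely. Antibody used for sorting will have been lost during growth, and the later checks use separate aliquots.

Next come electroporation, sorting and culture. Both populations recover from the same handling, but transgene expression can drift even under selection, since hygromycin selects for resistance and not for surface CD4. If wild-type cells lost receptors, the mutant would appear superior. However, a twofold signal difference would probably need a CD4 difference of similar size or more, and we check OKT4 before every assay. Drift that large would be seen.

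Hygromycin also inhibits translation, so could it lower luciferase? Both pools are resistant and grown at the same concentration, so any residual effect should be small and shared, and using equivalent lysate allows for modest growth differences. The parental cells cannot be kept in it, but they only supply the background. The washes, lysis and 40-hour expression period are common to both pools, and a single-round reporter cannot magnify small differences by spreading.

We therefore have equal numbers of equally effective receptors in the same cell background, with virus below saturation. The two curves should overlap within assay scatter, rising roughly in proportion to virus dose with the same slope, while the parental cells stay near background.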